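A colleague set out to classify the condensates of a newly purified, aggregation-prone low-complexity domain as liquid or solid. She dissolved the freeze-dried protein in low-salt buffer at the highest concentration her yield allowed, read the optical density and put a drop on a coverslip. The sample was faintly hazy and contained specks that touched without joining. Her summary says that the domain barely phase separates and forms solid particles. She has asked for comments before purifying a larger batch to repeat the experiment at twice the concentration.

Repeat the experiment with less protein, beginning at the lowest concentration that yields droplets and rising in twofold steps. Domains like this can fuse within a narrow, modest range and arrest as very small droplets above it. Doubling the concentration could take her further from the answer.

Her plan follows from the lever rule, under which the dense phase occupies a fraction (C − Csat)/(Cdense − Csat) of the volume, with C the total, Csat the saturation and Cdense the dense-phase concentration. That equilibrium relation does not say how the material is divided into droplets or whether they merge. Very small droplets scatter light weakly, so a faint haze does not show that she is close to Csat.

The series needs a common final pH, because acid left from purification increases with the mass of powder. It also needs a common age at imaging. At each concentration she should record droplet diameters and the fraction of contacts that fuse, and select on those even if another tube is cloudier.

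She should also remake the original sample, dilute it twofold with its own buffer and observe it for several minutes. Larger droplets or a thicker haze would indicate that it had been too concentrated, although fusion might need further dilution. If additives suit her question, yeast RNA is another option, starting at 20 ng/μL for 100 μM protein. Its effect must be judged by microscopy, as optical density may hardly move.

The claim of solid particles should wait for that dilution test and a thioflavin T time course. Droplets can refuse to fuse long before the dye signal rises, and her recordings should fall within that lag.

The evidence for this behavior is thin, coming from a single tagged construct, and a contribution from pH drift has not been ruled out. Her droplets may simply grow with concentration, which the series will reveal. Any new salt, pH, construct or batch calls for a new series.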